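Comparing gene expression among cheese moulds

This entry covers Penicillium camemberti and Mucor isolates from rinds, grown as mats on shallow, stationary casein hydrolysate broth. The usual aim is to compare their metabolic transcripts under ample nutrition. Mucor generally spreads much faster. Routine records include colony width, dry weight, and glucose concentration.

1. Reserve uninoculated broth, since harvest depends on the fraction of free amino acids left. Weight gain and glucose can continue to look healthy after these run out.
2. Assay filtered, deproteinized broth across each mould's growth, dividing by the reserved broth's value. Start early: oomycetes can consume half by 20% coverage, and moulds need their own calibration.
3. Harvest with about half or more remaining, because species respond differently to shortage.
4. Assay every harvested dish, because inocula vary. Sequence similarly depleted cultures within preset limits, provisionally 40–70% remaining (an untested range).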